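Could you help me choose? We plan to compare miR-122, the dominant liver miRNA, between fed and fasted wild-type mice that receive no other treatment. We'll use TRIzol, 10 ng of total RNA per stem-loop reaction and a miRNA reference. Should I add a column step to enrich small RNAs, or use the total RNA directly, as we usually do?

Your extract will hold some of the gene along with its product, which matters when an assay responds to both and the gene's share of the signal is appreciable. Stem-loop assays can read precursor-encoding DNA as miRNA, mostly in a way that no-RT controls miss, probably because reverse transcriptase copies DNA. In plasmid-transfected cells, this can exaggerate expression.

Your livers, however, contain only genomic copies, and those give a weak signal. Even 10 ng of pure genomic DNA comes up only around Ct 34–36. A miRNA as plentiful as hepatic miR-122 appears many cycles earlier, so traces of DNA will make little difference in either group.

Use the total RNA directly. Dilute it to 2 ng/µL, put 5 µL into each 15 µL reverse transcription, and compare the groups by ΔCt as usual.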